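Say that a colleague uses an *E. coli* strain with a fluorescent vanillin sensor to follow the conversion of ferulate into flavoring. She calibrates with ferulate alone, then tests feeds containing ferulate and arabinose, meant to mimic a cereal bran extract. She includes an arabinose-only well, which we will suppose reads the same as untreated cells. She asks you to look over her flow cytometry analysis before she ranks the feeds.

Most people would first look at the arabinose well, see nothing, and approve the curve. That well only shows that arabinose gives no signal unaccompanied. In a whole-cell sensor, a second substrate can alter the response to a precursor even with no known route to the product. Whether arabinose does so here is an open question that one plate can answer.

She should choose a ferulate dose that leaves growth healthy and the sensor short of its ceiling. With arabinose at its level in the feeds, she should grow replicate cultures with neither compound, each singly, and both. Their fluorescence gives

E = (F_both − F_arabinose)/(F_ferulate − F_neither).

If arabinose stays at background and E lies within replicate scatter of 1, her curve stands for those doses. If not, the first thing to try is a new ferulate curve with arabinose at the feed concentration. She should also calibrate that way if there is no time for the check. After that, she can take the brightest few feeds forward and rank them by vanillin measured on the HPLC.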